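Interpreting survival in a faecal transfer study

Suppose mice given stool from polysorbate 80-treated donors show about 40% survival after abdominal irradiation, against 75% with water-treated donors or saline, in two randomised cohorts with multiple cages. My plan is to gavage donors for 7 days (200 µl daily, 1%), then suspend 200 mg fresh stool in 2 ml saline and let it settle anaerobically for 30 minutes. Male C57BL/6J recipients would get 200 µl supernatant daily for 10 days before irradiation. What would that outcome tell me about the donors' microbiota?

The main alternative to a microbial effect is that polysorbate 80 travels with the stool and harms recipients directly. Each donor receives 200 µl of a 1% solution, or about 2 mg daily. A mouse passes very roughly 1 g of stool a day, so even with no breakdown the average concentration would be about 2 µg per mg. Each recipient dose comes from 20 mg of stool and would contain at most around 40 µg on that basis, or 2% of the donor dose. Collection at peak excretion might raise this severalfold, but intestinal lipases hydrolyse much of the ester, and residues clear within a day or two of the last gavage. Carryover would have to nearly halve survival at a small fraction of the donor exposure, which is unlikely.

A second question is whether enough bacteria survive the preparation. Individual bacteria settle far less than a millimetre in 30 minutes, so mainly debris and clumps are removed. At roughly 10¹⁰ to 10¹¹ cells per gram, each dose could carry on the order of 10⁸ to 10⁹ cells, and anaerobic handling protects the sensitive ones. Resident flora will resist colonisation, but ten daily doses give sustained exposure, and poor engraftment would tend to hide a difference. The similar survival with saline and control stool also argues against harm from faecal transfer itself.

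The outcome would therefore support the conclusion that polysorbate 80 alters the donors' microbiota in a transferable way that worsens survival after abdominal irradiation. It points to added harm, since control stool gave no protection over saline. It would not identify the organisms, prove lasting engraftment, or separate live bacteria from their products and phages. Sequencing donors and recipients, and testing a sterile filtrate, would be the next steps towards that mechanism.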